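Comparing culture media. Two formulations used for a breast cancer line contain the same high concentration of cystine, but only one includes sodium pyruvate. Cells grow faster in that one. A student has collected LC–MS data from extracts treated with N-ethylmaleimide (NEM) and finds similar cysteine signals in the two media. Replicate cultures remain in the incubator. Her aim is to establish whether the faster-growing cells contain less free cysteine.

A Cys–NEM signal represents free and reversibly bound cysteine together. Capping, however gentle, drains the adduct that cysteine forms with pyruvate, so a real decrease can vanish. The student should therefore extract fresh cultures in 80% methanol without NEM and quantify the stable thioethers that cysteine formed with triose phosphates while the cells were alive, called 1DC and 3GC. After matching cell volumes, she divides each peak by its labelled standard and compares media. Lower ratios suggest less free cysteine, provided triose phosphate levels and conjugate export hold steady. They give no absolute concentration.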